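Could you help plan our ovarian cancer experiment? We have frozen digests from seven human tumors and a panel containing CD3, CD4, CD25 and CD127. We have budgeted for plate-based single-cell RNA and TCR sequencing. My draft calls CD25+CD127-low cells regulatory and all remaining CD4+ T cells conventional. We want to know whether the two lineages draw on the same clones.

Give CD25+CD127+ cells their own category. In breast tumors they can resemble activated Tregs and carry Treg clones, so calling them conventional can exaggerate sharing between lineages. That evidence is limited, and you need to test whether it extends to ovarian tumors.

1. Index-sort all CD4+ T cells, then label them CD25-negative, CD25+CD127-low or CD25+CD127+.
2. Compare the double-positive cells with both other groups from the same tumor. FOXP3, CCR8, LAYN and CTLA4 near Treg levels support a Treg-like identity, even with detectable IL7R. High CD40LG, TCF7 and ANXA1 without those genes support a conventional identity.
3. Inspect your Treg reference too, since FOXP3-poor cells rich in CXCL13 and PDCD1 may not be regulatory.
4. For every patient, calculate all three pairwise Morisita–Horn similarities as 2Σpq/(Σp² + Σq²), with p and q denoting a clone's frequency in each group. List the clones present in all three.

Lead with the CD25-negative versus Treg result, judged against sort impurity. Run your draft's two-group scheme as a sensitivity analysis to see how much overlap depends on the double-positive cells.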